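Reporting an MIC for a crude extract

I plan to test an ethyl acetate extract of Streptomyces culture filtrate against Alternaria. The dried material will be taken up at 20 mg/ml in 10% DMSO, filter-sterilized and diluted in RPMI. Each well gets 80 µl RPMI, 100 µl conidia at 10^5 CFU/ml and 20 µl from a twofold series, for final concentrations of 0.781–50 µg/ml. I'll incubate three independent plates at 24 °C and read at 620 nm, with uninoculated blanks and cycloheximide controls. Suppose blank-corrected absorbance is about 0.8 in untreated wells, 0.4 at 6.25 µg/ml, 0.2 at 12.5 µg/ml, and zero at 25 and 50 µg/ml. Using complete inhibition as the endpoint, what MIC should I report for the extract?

Report an MIC of 25 µg/ml, the lowest tested concentration that completely prevented growth. The readings at 6.25 and 12.5 µg/ml represent about 50% and 75% inhibition, so neither meets your endpoint.

DMSO can slow fungal growth at roughly 1% and above, so consider how much reaches the wells. Taking your 20 mg/ml stock down to 25 µg/ml in RPMI is an 800-fold dilution, which leaves 0.0125% DMSO. Even your top concentration contains only 0.025%, far too little to explain the inhibition.

Give the result as 25 µg of crude extract per ml against Alternaria in RPMI at 24 °C, along with your incubation time.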